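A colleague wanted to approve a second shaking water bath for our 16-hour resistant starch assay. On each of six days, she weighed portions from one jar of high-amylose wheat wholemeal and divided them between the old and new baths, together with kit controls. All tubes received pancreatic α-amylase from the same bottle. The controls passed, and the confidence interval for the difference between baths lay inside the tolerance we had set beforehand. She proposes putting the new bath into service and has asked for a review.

Resistant starch readings in wheat wholemeal can depend on the lot of pancreatic α-amylase. A replacement lot may double a flour's value while leaving kit controls and purified starch almost unchanged. Different flours can also shift unequally, so a ratio between them may depend on the lot even when they share a run. A reviewer should therefore ask whether the conclusion spans enzyme lots or claims a fold difference between flours.

This conclusion does neither. One bottle supplied both baths, and one jar supplied the flour. Whatever that enzyme does with that wholemeal, it was present on both sides of the comparison. Her ordinary paired analysis is appropriate, and it can be signed off through the usual steps.

1. Confirm from the worksheets that both baths held 37 °C, used the specified shaking, and incubated the tubes for the full 16 hours.
2. Check that blanks and moisture corrections were handled alike, and that the controls passed in each bath.
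3. Average the replicate tubes for each bath on each day. The day is the unit of comparison, since tubes incubated together share their conditions.
4. Subtract the old-bath mean from the new-bath mean for each day, and plot the six differences to look for drift or an aberrant run.
5. Calculate the 95% confidence interval as the mean difference ± 2.571 × SD/√6, where SD is the standard deviation of those differences.
6. Verify that the entire interval falls within the agreed tolerance. This is stronger evidence of agreement than merely finding no significant difference.

She has used the right acceptance criterion and reports meeting it. Provided the worksheets bear that out, the bath should go into service. There is no reason to buy another enzyme lot, estimate correction factors or purify starch for this decision. File the calculations and reagent details with the equipment record.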